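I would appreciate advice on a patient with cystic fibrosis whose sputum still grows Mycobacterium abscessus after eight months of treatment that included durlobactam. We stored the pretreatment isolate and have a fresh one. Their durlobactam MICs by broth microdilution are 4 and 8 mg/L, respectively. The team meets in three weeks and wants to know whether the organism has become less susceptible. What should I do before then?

Retest both isolates side by side by agar dilution, and tell the team that broth cannot exclude resistance. In laboratory strains, PonA1 loss can lift the durlobactam agar MIC over sixteenfold while moving the broth value by one dilution or none, so your numbers offer little reassurance.

Use 7H10 agar with twofold steps from 1 to at least 128 mg/L, include drug-free wells and a susceptible reference, and read after five days. Report reduced susceptibility if the later agar MIC is at least four times the earlier one in independent runs. The consequences for treatment outcome remain unknown.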